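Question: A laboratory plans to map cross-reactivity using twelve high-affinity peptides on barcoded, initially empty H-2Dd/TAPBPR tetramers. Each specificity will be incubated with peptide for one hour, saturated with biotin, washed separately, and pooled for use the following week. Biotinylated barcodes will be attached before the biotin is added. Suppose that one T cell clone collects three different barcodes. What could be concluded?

Model answer: Barcodes occupying spare sites on other tetramers is an unlikely explanation, because those sites are blocked before pooling.

The weakness is that separately labelled reagents are mixed while they may still contain an exchange catalyst. A catalyst bound to its substrate survives size-based cleanup and can go on working, so that labels cease to identify contents.

TAPBPR is such a catalyst. During storage it could move the clone's one true peptide onto tetramers with other barcodes. A specific clone would then look promiscuous, so cross-reactivity is not established.

The underlying fault is that peptide enters chaperoned H-2Dd slowly, whatever its high affinity suggests. One hour leaves TAPBPR on the washed tetramers and also raises their staining EC50 about 2.5-fold. Each specificity should instead receive a tenfold molar excess of peptide overnight at 4 °C, followed by blocking and about 1,000 volumes of PBS on a 100 kDa filter. Each should then be examined by SDS-PAGE against a no-peptide control, and admitted to the pool only when its 45–50 kDa TAPBPR band has disappeared.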